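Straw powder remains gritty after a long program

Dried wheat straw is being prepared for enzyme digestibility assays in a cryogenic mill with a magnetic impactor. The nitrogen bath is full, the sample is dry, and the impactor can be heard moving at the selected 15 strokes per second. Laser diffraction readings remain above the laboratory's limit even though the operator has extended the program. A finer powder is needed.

Possible cause: The rate may be too high. Magnetic mills can grind best at an intermediate setting, possibly because rapid field reversals shorten the stroke. Further cycles may leave size unchanged or even increase it.

Remedy: Stop extending the run and locate the best rate.

1. Reload with the usual mass of unmilled straw. Precool for 5 minutes, then run four 3-minute cycles at 10 per second, cooling for 1 minute between cycles.
2. Treat matching loads identically at 8, 12 and 15.
3. Choose the lowest D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume share at diameter dᵢ. Check that the 90th-percentile diameter, which reflects grit, also drops. The right rate may roughly halve both.
4. At that setting, test cycle lengths from 1 to 5 minutes and retain the shortest that reaches the plateau.

Verification: This behavior is not established for straw, so reproduce the result at the chosen and adjacent rates with new loads. Recheck whenever the feedstock, fill or vial changes. This entry does not cover ball or rotor mills.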